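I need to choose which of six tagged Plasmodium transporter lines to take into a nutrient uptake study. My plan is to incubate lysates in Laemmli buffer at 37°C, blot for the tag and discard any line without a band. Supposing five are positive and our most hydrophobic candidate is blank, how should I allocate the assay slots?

Book the five and reserve the sixth slot. A very hydrophobic Plasmodium protein can be invisible after 37°C treatment yet detectable after room-temperature incubation, even while other transporters blot well. This comes from bench work on one protein, with no controlled comparison, but discarding now risks losing an expressing line. Mix fresh, DNase-treated lysate containing protease inhibitors with an equal volume of 2X Laemmli buffer, leave it about 45 minutes at room temperature, and blot beside untagged parasites. Give that line its slot if a tag-specific band appears, even a faint or low-running one.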